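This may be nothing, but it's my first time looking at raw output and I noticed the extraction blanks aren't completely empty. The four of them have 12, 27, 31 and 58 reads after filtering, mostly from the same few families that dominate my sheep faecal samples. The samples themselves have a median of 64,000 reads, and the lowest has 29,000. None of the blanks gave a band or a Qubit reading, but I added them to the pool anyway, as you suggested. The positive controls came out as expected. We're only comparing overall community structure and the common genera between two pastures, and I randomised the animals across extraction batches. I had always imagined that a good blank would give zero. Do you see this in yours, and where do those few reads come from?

Those are clean blanks, and a few dozen reads is entirely normal. Your highest is just 0.2% of your smallest sample. Since they match your dominant families, the likely sources are:

- A few reads were assigned to the wrong barcode during sequencing.
- Tiny amounts of sample moved between wells during extraction or PCR setup.

Neither matters at this level for community structure or common genera, especially with randomised batches and good positive controls. Don't subtract the reads or remove those families, as they really belong to your sheep. Report the blank counts in your methods, deposit the blanks with your raw data, and carry on with the pasture comparison.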